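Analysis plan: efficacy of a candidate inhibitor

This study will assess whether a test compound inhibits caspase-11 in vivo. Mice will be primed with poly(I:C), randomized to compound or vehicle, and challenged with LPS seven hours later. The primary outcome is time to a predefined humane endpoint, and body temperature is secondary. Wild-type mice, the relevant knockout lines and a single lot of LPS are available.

Because lethality can require TLR4 despite priming, a challenge sparing most *Casp11*−/− mice could let a TLR4 antagonist pass. We will therefore use the lowest dose at which primed *Tlr4*−/− mice reliably reach endpoints, with follow-up exceeding 48 hours. The threshold is uncertain and will be piloted around 25 mg/kg in PBS. *Casp11*−/− mice must retain an advantage, or survival will not be used to assign mechanism. Sample sizes will anticipate roughly one-quarter rescue, and the dose will not be reduced to improve it. Success requires a log-rank benefit in *Tlr4*−/− as well as wild-type mice.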